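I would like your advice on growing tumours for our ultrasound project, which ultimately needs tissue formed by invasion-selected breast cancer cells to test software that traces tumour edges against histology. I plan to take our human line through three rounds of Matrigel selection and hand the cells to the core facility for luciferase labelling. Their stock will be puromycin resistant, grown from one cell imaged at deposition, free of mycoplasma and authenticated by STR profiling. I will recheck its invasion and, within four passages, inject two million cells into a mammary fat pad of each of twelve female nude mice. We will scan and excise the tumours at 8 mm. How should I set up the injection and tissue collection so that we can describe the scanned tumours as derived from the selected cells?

Your description would fail if something other than the selected cells formed the mass, so it is worth considering how that could happen.

A mouse selects strongly for growth, and a rare, aggressive contaminant could take over a graft. However, your stock will come from one imaged cell and be authenticated by STR profiling, which together exclude a carried-over mixture or the wrong line. Four passages leave little opportunity for replacement or drift.

Cloning could also capture a poorly invasive cell, since three rounds of selection only enrich a population. Your invasion recheck tests exactly that. The cells might still form smooth, pushing borders in a fat pad, but this would change their appearance without changing their ancestry.

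Could the mass come from the mouse? A spontaneous tumour at the injection site within weeks is very unlikely in young animals, and your histology would expose an abscess or reactive lymph node. Mouse vessels and stroma are normal parts of a xenograft.

I would therefore use the standard orthotopic procedure. Under anaesthesia and your approved animal protocol, slowly inject the two million viable, log-phase cells in about 50 µL of cold PBS into the fourth mammary fat pad at six to eight weeks of age, pausing before withdrawing the needle. Provide oestrogen only if your line requires it.

At 8 mm, scan and excise in the same session, keeping a rim of surrounding fat and the overlying skin so that the edge is intact. Ink the orientation, fix in neutral buffered formalin for 24 to 48 hours, and section in the ultrasound plane for H&E staining.

You can then describe the tumours as xenografts of a luciferase-labelled clone derived from the invasion-selected line, with no additional test of origin. I am highly confident that this will be accurate, though less sure how infiltrative their edges will be.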